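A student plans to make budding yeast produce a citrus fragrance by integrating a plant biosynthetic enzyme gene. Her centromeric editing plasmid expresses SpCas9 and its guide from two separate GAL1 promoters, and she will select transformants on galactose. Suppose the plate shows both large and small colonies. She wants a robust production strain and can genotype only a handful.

Which colonies are most likely to hold the gene?

The small ones are, at up to nine in ten with a good guide. Only about one large colony in twenty is edited.

Why do the large ones fail?

Their GAL1 promoters have recombined, deleting Cas9 while preserving the selectable marker. Their faster growth might reflect the saving on nuclease synthesis.

Should her need for robustness change the choice?

No, clones with a harmless insertion grow normally after plasmid loss. She should pick small colonies, run PCR across the integration site and sequence the positives.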